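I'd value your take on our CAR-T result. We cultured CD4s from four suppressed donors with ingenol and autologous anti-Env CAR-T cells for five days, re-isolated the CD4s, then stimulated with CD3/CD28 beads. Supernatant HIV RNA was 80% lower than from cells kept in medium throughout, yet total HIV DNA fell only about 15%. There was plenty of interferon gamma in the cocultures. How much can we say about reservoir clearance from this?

You can say that the combination reduced inducible HIV RNA release, but not yet that the CAR-T cells caused the drop or cleared the reservoir. My main concern is the medium comparator. In some donors, a PKC agonist alone lowers the response to restimulation, perhaps by depleting or desensitizing responsive cells. Whether ingenol does this in your assay needs checking. CAR-T cells carried through isolation could also suppress virus during the readout, and any CD4-positive CAR-T cells would dilute your targets.

The small DNA change doesn't argue against killing, since most proviruses are defective, and 15% is within typical assay variation. Interferon gamma doesn't establish killing either, particularly as ingenol can promote its release.

I'd repeat in every donor with medium, ingenol alone, CAR-T alone, the combination, and ingenol plus irrelevant CAR-T cells. Judge the combination against that last arm. Where ingenol alone already lowers RNA relative to medium, keep the donor in, but treat a lack of further reduction as inconclusive. Dye-label the effectors and sort them out, keep antiretrovirals present, and restimulate equal numbers of viable CD4s in replicate wells. Record absolute recovery and CD25/CD69 induction to catch nonspecific killing or poor restimulation.

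Save pellets for the intact proviral DNA assay, which you could also run now on leftover DNA. Selective loss of intact genomes would support clearance, although killing only the inducible minority might barely register. Reduced quantitative viral outgrowth against the irrelevant CAR control would be stronger evidence.

For now, show all four donors individually and report "reduced inducible HIV RNA after ingenol plus CAR-T cells, with little change in total HIV DNA."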